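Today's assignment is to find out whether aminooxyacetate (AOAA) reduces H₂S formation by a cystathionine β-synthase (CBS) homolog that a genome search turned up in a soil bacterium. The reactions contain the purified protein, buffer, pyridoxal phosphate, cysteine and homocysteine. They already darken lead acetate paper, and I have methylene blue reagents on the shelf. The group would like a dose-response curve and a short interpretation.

The essential step is to compare initial H₂S formation rates with and without AOAA in otherwise identical reactions. I can read a lower rate as inhibition of production.

I would be more cautious with living cultures. There, a CBS hit is often CysK or CysM, consuming sulfide supplied by another enzyme, and AOAA can increase release, probably by blocking that consumption. But those enzymes need O-acetylserine to capture sulfide. My tubes hold one purified protein, with no O-acetylserine and nothing to make it. That sink is absent, so an ordinary inhibition assay will do.

1. I will prepare fresh sulfide standards in reaction buffer, with and without the highest AOAA concentration, to check that the inhibitor does not alter color development.
2. I will choose an enzyme amount and reaction time that give linear sulfide accumulation, using sealed vials with equal headspace.
3. I will preincubate the enzyme for a fixed time with no AOAA or with a dilution series extending well above and below 50 μM. Pyridoxal phosphate must stay constant because free cofactor also reacts with AOAA.
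4. I will start replicate reactions with cysteine and homocysteine, alongside blanks lacking enzyme.
5. I will trap the sulfide with zinc acetate, develop methylene blue, and read absorbance near 670 nm within the range of the standards.
6. After subtracting blanks, I will calculate percent inhibition as 100 × (1 − treated rate ÷ untreated rate). I will plot this against log concentration and fit the half-inhibitory concentration if the data span it.

A dose-dependent fall will mean that AOAA inhibits this protein's H₂S production under these conditions. A flat curve will mean no detectable inhibition over the range tested. I will report the cofactor concentration and preincubation time with the curve, since both affect apparent potency.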